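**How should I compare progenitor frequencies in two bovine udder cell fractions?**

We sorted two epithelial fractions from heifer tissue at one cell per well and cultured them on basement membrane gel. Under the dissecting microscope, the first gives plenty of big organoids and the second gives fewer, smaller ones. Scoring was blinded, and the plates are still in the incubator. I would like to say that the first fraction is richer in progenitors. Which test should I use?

**Best answer**

Testing those counts now could declare a difference in progenitor frequency when the fractions differ only in how much each progenitor grows. Small clones are easily overlooked, so your second fraction probably loses more positives. A blinded observer misses them too.

Keep the plates alive and save your visual scores. Release each well's contents with dispase, dissociate with trypsin, and transfer them to their own adherent culture with irradiated feeders, under conditions that support both fractions. Above all, include the wells where you saw nothing. Plate those and the small clones whole, and dilute the large ones. After about a week, count epithelial colonies.

Frequency is the number of original wells yielding colonies divided by the number assayed. Output per clone is its colony count divided by the fraction plated. Compare these separately, giving medians and distributions for output.

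Inspection can miss roughly half of productive mouse luminal clones, but that figure rests on limited evidence and may not hold for cattle. Tabulate visibility against colony yield to find your own undercount.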